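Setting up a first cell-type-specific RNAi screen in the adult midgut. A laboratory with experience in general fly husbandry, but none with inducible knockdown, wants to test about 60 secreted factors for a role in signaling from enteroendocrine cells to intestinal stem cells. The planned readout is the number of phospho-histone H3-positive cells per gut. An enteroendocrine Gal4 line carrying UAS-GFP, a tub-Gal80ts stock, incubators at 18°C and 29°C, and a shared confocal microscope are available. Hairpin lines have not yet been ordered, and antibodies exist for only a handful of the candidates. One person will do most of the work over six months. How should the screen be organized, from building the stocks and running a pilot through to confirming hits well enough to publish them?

I'd run an adult-only screen in batches, with most of the final two months reserved for confirmation.

1. In weeks 1 to 6, combine the driver with tub-Gal80ts. Prioritize candidates using published enteroendocrine expression data and order two independent hairpins each, preferably TRiP lines with matched landing-site controls.
2. In weeks 7 to 10, pilot the protocol. Raise crosses at 18°C, then shift mated females aged 3 to 5 days to 29°C for seven days, flipping every two days. Confirm that GFP is induced in Prospero-positive cells and that a target you have an antibody for disappears.
3. Include a challenge in the pilot, such as overnight Ecc15 feeding or two days of 3% DSS. Resting guts have too few mitoses to show decreases reliably.
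4. In weeks 11 to 18, screen one hairpin per gene, about ten genes weekly, with 10 to 15 guts per condition and controls in every batch. Count blind, by epifluorescence if possible, saving the confocal for figures.
5. Retest the best five or so with both hairpins in three independent crosses. Verify knockdown by staining, in situ hybridization or gut qPCR, and check enteroendocrine cell numbers. If neighboring cells also express a hit, check by staining or in situ that they retain it, since Gal4 too weak for visible GFP can sometimes still drive RNAi.

For publication, exclude neuronal effects with a gut-restricted driver or nSyb-Gal80, checking that gut expression survives. Add a mutant or rescue, and knock down the receptor in stem cells.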